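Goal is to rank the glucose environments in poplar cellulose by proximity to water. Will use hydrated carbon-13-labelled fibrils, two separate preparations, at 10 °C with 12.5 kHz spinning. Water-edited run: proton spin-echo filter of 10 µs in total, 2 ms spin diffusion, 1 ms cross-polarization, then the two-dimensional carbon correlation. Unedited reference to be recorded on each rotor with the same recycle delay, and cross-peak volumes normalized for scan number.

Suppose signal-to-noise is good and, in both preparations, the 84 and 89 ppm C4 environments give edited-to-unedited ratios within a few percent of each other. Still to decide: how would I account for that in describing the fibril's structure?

Equal ratios indicate equal water proximity only if the magnetization starts on water. Rigid cellulose protons dephase over roughly 10 to 20 µs, so a 10 µs echo will leave a large fraction, plausibly half or more, of their magnetization intact. That residue feeds both C4 environments directly, and 2 ms of spin diffusion evens it out further. The edited spectrum will therefore resemble a scaled reference whether or not the 89 ppm chains are buried. Both preparations share this fault, so their agreement is no reassurance.

I need a rotor-synchronized filter of roughly 0.3 to 2 ms in total, in multiples of 160 µs, chosen to retain water while removing cellulose signal. With zero mixing and short cross-polarization, the cellulose peaks should nearly vanish. I can then record a mixing-time series, where faster buildup at 84 ppm would support its usual surface assignment.

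I would draw no structural conclusion from these matching ratios. The filter is too short to select water, and the ranking must be remeasured.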